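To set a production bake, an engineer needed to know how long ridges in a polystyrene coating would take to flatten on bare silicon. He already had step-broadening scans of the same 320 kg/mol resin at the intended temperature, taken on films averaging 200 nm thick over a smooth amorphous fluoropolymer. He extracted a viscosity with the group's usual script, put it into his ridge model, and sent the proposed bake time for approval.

If the script assumes no slip, this bake is about six times too short. Slow flow reduces sliding on fluoropolymer, but polystyrene beyond roughly 100 kg/mol keeps a slip length of 300–350 nm, on the scale of monomer size multiplied by entanglement length in monomers. Allowing tens of nanometres, as for short chains, would barely help. His ridges on silicon will get no such assistance. He should multiply both viscosity and bake time by 1 + 3(slip length/mean thickness), then confirm the viscosity by levelling an identical step on bare silicon.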